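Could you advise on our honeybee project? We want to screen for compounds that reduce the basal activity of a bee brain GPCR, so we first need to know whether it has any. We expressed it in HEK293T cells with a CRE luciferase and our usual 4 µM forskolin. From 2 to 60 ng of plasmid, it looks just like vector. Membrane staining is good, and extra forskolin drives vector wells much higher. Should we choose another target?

Your luminescence reflects cAMP made by a cyclase that Gs stimulates and Gi inhibits. A receptor that activates both pushes harder in both directions as you add plasmid, so at an intermediate forskolin level the curve can stay flat with plenty of range to spare. Keep the target until you have pulled those effects apart.

First, map the forskolin response of every line you will use. Repeat your DNA series with none, a submaximal amount and a high amount. I would begin with 0, 5 and 50 µM. Divide by vector wells sharing the line, total DNA and treatment. Gs shows best without forskolin and Gi with plenty, so watch for ratios crossing from above 1 to below it. There is little evidence on how generally that happens, so do the next two tests regardless.

Second, add pertussis toxin at the submaximal level. If the ratios move up, Gi/o was probably restraining them. If they climb past 1 with dose, you also have evidence for Gs. Remember that Gz is unaffected.

Third, run Gαs/olf knockout cells beside their parental line. Losing a rise supports Gs, and gaining a fall supports Gi. Forskolin may work far less well in the knockout. You can recover the window with a C-terminally truncated Gαs that helps cyclase but cannot engage receptors.

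Fourth, put known constitutive Gs and Gi receptors through both tests, and confirm your receptor's coupling with G-protein dissociation BRET, where activation reduces the acceptor/donor ratio.

If activity emerges, screen under a condition that isolates one pathway, since a compound that quiets both could be invisible in your current setup. If nothing moves and the controls work, you have no detectable constitutive Gs or Gi activity to screen against. Neither outcome settles Gq, G12/13, agonist responses or what the receptor does in a bee.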